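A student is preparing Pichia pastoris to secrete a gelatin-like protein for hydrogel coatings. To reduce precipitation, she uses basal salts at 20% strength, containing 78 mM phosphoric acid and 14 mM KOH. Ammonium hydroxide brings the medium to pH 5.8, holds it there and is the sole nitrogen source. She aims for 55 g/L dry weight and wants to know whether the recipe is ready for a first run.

The telling detail is that the acid was diluted too, because it determines how much ammonia enters during the initial pH adjustment.

**Question 1. How large is her nitrogen reserve?**

In mM, ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts. She has about 70 mM, enough to build roughly 12 g/L of dry cells. Later ammonia additions follow acidity and may not maintain that reserve.

**Question 2. What should she change?**

She should dissolve about 5 g/L ammonium chloride in the medium before setting the pH and inoculating. This adds nearly 100 mM ammonium and guards against sudden proteolysis. Support for the dose is narrow and the mechanism is unconfirmed, so she should check ammonium and collect samples for reducing gels every few hours once glycerol feeding begins.

**Question 3. Could she sample daily and supplement only if needed?**

No. The entire product can disappear between samples, and adding nitrogen afterward cannot restore it. She might even mistake the empty lane for poor expression.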